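A cell with one active and one inactive X chromosome can seem to have a surplus of the inactive one when counted by Hi-C, a method that sequences touching pieces of DNA. Folding may be responsible, by altering the yield of contacts within the chromosome.

Silencing RNAs suffer a comparable distortion when ranked by how much they dim a fluorescent gene joined to their target. Those that cut far from that gene can be underrated, perhaps because the cut message is still translated. In each case, the things compared differ in an unintended way that enters the score.

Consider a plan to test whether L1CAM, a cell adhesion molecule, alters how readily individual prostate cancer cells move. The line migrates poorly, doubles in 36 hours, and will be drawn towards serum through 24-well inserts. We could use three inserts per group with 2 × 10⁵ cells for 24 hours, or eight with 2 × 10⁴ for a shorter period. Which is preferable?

Here the unintended difference is cohesion, and the score it enters is the number of cells crossing. The heavier load covers the whole membrane, where L1CAM cells probably anchor each other. A gain in motility could then be recorded as a loss, though not every line behaves this way.

The second design is better. Hi-C can be rescued by filtering reads afterwards, but a cell count cannot, so crowding must be avoided at seeding. Use 2 × 10⁴ cells, try 4, 8 and 16 hours with both lines, and take the earliest countable time at which most cells remain separate. Include 2 × 10⁵ cells at the same times, and report that ratio separately as migration under crowding.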